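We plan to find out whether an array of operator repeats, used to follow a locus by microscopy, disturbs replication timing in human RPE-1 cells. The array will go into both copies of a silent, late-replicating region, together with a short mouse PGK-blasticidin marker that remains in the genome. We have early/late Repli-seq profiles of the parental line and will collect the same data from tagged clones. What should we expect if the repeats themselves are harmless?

Even harmless repeats would not guarantee an unchanged profile. In mouse embryonic stem cells, a short mouse PGK marker can make the silent Ptn domain replicate earlier, whereas its human PGK counterpart causes no detectable advance. For our human cells this is a risk to be tested, and comparing tagged with parental cells cannot separate repeats from marker.

1. We will derive two independent clones carrying the marker alone, matching its site, orientation and copy number.
2. We will process these with parental and tagged cells, in replicate, and calculate log2(early/late) in 50-kb windows.
3. Marker-only minus parental values will estimate the marker's effect. Tagged minus marker-only values will estimate what the repeats add.
4. If a small shift in a very late region would disqualify the tag, we will add multi-fraction Repli-seq.

Should the marker shift timing beyond replicate variation, we will first try excision or a short, terminated human PGK cassette, and retest, since human PGK may not be neutral here either. If it shows no shift at the resolution we need, we will keep it and use the marker-only clones as our baseline.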